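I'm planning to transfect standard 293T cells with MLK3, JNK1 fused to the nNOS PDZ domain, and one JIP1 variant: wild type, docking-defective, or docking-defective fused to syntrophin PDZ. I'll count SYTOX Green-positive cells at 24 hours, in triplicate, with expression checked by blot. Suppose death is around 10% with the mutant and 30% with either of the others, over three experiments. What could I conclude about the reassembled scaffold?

A rescue experiment is cleanest in cells lacking the native protein, and your 293T cells may have some JIP1 of their own. However, that pool is present in all three conditions, so its contribution is already included in the mutant's 10%. To explain the extra twenty percentage points, it would have to act selectively alongside the two binding-competent scaffolds. JIP1 can oligomerise, but the unfused mutant should do so equally well, and transfected protein will probably far exceed the endogenous pool. I would not expect it to change your reading.

SYTOX counting was designed for cells that lose membrane integrity as they die and remain available to be counted. In 293T cells, adenoviral E1B proteins and large T antigen dampen apoptosis, and dying cells detach easily. Both could lower the counts, but they apply to every condition and would more readily shrink a threefold difference than create one. Adding the dye without washing, and including floating cells, will limit the loss.

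You could conclude that the PDZ interaction restores the docking-defective scaffold's ability to promote cell death, to about the wild-type level under these conditions. The likeliest explanation is that recruiting JNK1 through the artificial contact reassembles a working MLK3-to-JNK pathway, so the native docking interface is replaceable for this output. SYTOX does not identify the mode of death, so call it cell death unless you add an apoptosis marker. A phospho-JNK blot and suppression by JNK inhibition would directly confirm the signalling route.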